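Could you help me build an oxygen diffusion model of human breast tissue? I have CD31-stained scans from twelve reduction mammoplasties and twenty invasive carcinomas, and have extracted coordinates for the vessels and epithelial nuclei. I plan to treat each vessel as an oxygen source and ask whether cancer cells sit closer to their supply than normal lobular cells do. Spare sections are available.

Rebuild your vessel maps from sections co-stained for CD36 and CD31 before fitting anything. In healthy lobules, the majority of capillaries may be visible with CD36 yet undetectable with CD31 or von Willebrand factor. Cancer vessels generally have the reverse CD31 and CD36 pattern. Your model could therefore lose sources mainly from normal tissue, making it look falsely hypoxic.

Laboratories disagree about this pattern, so test a few of your blocks first. Optimize CD31 on lobular capillaries and threshold against controls without primary antibody. Confirm that CD36-only profiles have laminin sheaths, contain red cells in single file, and join CD31-positive vessels. Exclude fat cells by shape, use vimentin to help exclude plasma cells, and merge pericytes into their capillaries.

Next, assign one source to every validated vessel carrying either marker, mapping whole lobules and tumor regions. Recalculate each nucleus's distance to its nearest vessel using both the combined and CD31 maps, over several reasonable thresholds. If lobular distances shorten appreciably, your original coordinates would have biased the model.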